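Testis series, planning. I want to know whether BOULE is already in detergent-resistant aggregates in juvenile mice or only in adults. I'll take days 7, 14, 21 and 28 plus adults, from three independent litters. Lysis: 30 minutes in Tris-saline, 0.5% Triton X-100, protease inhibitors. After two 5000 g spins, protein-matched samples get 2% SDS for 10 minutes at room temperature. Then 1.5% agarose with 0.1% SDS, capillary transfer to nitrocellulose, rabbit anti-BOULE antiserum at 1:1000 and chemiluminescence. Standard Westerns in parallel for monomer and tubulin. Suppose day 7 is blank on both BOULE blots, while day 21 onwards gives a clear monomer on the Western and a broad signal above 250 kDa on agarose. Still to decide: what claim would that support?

I'm borrowing a method developed for yeast prions, which relies on ordinary complexes falling apart in room-temperature SDS while unusually stable polymers survive. Testis lysate should broadly meet that condition. The clearing spins remove nuclei and most sperm structures, and 2% SDS disrupts most ordinary protein and RNA-protein complexes. Disulphide-linked material could survive without reductant, so I'd treat an aliquot with DTT before describing what holds the assemblies together, but they would still be detergent-resistant.

Could the antiserum be recognising some other large species? That species would have to resist SDS, supply most of the smear and appear over the same period as BOULE. Many proteins do appear with meiosis, so timing alone isn't proof. Still, the blank day 7 lane argues against general stickiness, and a clear monomer of the expected size supports recognition of BOULE. I think cross-reaction is the less likely explanation, and knockout testis, if available, would test it directly.

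Unlike a yeast culture, my tissue also changes its cell types as it ages. At day 7 the germ cells are essentially spermatogonia, whereas by day 21 there are many pachytene spermatocytes, where BOULE is abundant, and the first round spermatids are appearing. With no detectable monomer at day 7, and assuming tubulin is normal, that blank tells me only that BOULE is below detection. It doesn't reveal an earlier soluble state.

I'd therefore claim that BOULE is already in high-molecular-weight, SDS-resistant assemblies by day 21, during the first wave of spermatogenesis, so these are not confined to adults. The Western monomer is compatible with that, because boiling in reducing sample buffer can dissociate them. Day 14 may narrow the onset, but I wouldn't claim an age-triggered switch to aggregation, or amyloid structure, from these blots alone.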